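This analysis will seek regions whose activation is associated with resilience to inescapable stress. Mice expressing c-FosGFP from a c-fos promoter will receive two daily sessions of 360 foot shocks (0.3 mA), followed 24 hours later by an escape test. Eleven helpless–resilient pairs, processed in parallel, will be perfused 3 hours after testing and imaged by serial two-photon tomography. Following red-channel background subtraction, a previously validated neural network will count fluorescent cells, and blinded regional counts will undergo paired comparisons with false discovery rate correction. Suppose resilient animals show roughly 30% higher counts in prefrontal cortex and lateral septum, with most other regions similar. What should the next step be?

The next step should be to test whether activity in prefrontal cortex and lateral septum contributes to resilience. Provided the differences survive false discovery rate correction, we will read them as greater recruitment of these regions in resilient mice and take both forward as candidates.

The counts come from a reporter, so it is reasonable to ask whether they reflect native c-Fos. The transgene uses the c-fos promoter and responds to the same activity-dependent signals, although its fluorescence appears and fades somewhat later than the native protein. Perfusion at 3 hours allows time for induction and GFP maturation. Both groups carry the same transgene, receive the same shock schedule, and are perfused at the same interval and processed in pairs. Any general lag or under-reporting therefore affects both, and a region where the reporter works poorly would tend to hide a difference. To create this result, the reporter would have to behave differently in resilient mice, in these particular regions, for reasons unrelated to activity. Nothing in the design suggests that, and similar counts across most other regions argue against an overall difference in expression or imaging. Revalidating the reporter is therefore not a prerequisite for proceeding.

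Because the map establishes an association, the follow-up will manipulate each region separately. We will use the existing images to select the prefrontal subdivision and septal area with the clearest differences, then express an inhibitory or excitatory chemogenetic receptor there in new cohorts. Inhibition during the shock sessions or during the escape test will distinguish a role in developing resilience from a role in expressing it. Control-virus mice will receive the same ligand, and blinded scoring will cover escape failures, escape latency and general locomotion. If inhibition increases helplessness and activation reduces it, without a corresponding change in general movement, that region will have good support as a contributor to resilience.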